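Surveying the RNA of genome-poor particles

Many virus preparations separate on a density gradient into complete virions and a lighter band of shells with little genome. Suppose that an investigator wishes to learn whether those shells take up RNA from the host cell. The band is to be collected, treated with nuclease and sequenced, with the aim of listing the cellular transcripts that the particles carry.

The essential control is a matched mock, meaning the same gradient position from identically processed uninfected cells. Nuclease survival alone does not establish packaging. In reovirus purification from mouse L929 cells, host RNA persists through organic extraction, CsCl banding and benzonase even when no capsids are present. For other viruses, cells or protocols, this is grounds for measuring the background.

One workable design starts with 2 × 10^8 cells per replicate of each condition and takes 250 µL from the mock gradient at every band position. After sequencing, retain genes exceeding 1 count per million (CPM) in two or more samples in edgeR. Accept those enriched eightfold or more over mock, with adjusted p < 0.01 and mean log2 CPM above 0.5 for that particle type. Verify them by RT-qPCR on equal volumes of both fractions.

Indiscriminate packaging can escape this screen, while background peculiar to infection can pass it. Sequencing total RNA from both cultures at harvest shows whether a hit is simply induced. Carry forward the verified, enriched transcripts as candidate cargo.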